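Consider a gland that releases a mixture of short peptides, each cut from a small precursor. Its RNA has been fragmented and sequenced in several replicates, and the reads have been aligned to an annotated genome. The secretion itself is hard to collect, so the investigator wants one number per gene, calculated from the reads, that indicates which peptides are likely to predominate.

Most people would start with whole-transcript TPM, which is roughly proportional to average depth along the transcript. Let the coding sequence have length C and depth c, and the 3′ UTR have length U and depth u. Neglecting the 5′ UTR, sequencing yields Cc + Uu aligned bases, so average depth is (Cc + Uu)/(C + U).

Only RNA containing the coding sequence can yield peptide, so the quantity wanted is c. Dividing by it gives an inflation factor of f + (1 − f)u/c, where f = C/(C + U).

Even coverage makes this factor one. But a short precursor with a long UTR has small f, and the factor approaches u/c. A UTR covered twenty times more deeply thus inflates the estimate nearly twentyfold, despite length normalisation.

The remedy follows: measure c directly as aligned coding bases divided by C, counting overlapping mates once. Rank by 10⁶ × c/Σc, summing over all coding genes and then averaging replicates. Since this assumes correct boundaries, inspect the leaders' coverage, including the mature peptide region.

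How often u greatly exceeds c is unknown, and the algebra omits translation and stability, so compare with mass spectrometry where feasible.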